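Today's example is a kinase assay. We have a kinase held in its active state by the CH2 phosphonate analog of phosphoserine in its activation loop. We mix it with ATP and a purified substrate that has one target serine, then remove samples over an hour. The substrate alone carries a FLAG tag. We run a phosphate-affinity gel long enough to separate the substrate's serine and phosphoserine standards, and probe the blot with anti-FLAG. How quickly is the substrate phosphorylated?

The tag is on the substrate, while the analog is in the enzyme. That tells you which molecules you are looking at. Every band we intend to measure contains either serine or ordinary phosphoserine, whose phosphate came from ATP.

Why stop to check that? When the protein you are measuring carries the CH2 analog, it can move much more slowly through a Phos-tag gel than either of those forms. By the time they have separated, its band may be too diffuse to count properly. If we were measuring analog incorporation in the kinase, we would stop early and score the high band. But our antibody does not see the kinase, and the analog cannot pass from its backbone into the substrate. We can proceed in the usual way.

First, make sure each sample was quenched promptly in SDS sample buffer, and that the series includes a zero time point and a reaction without ATP. These belong on the gel beside the two substrate standards.

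Second, keep the run long enough to resolve those standards cleanly. Their separation is the whole measurement, and a short run could leave starting material and product in one band.

Third, transfer as you normally would for Phos-tag, soaking the gel in buffer with EDTA beforehand so that bound metal does not hinder transfer. Probe for FLAG and take an exposure in which neither band is saturated.

Fourth, subtract background and divide the phosphorylated band by the sum of both substrate bands in that lane. Multiply this fraction by the total substrate concentration to obtain the concentration of product.

Finally, plot product against time and fit the early, linear portion. Its slope is the initial rate we wanted.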